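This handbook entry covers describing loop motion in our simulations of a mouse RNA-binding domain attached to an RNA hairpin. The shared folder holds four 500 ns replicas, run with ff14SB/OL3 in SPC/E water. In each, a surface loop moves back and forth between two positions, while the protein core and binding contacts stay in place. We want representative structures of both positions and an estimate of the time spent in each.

Most people would begin by clustering the loop conformations, and that is the right choice here.

1. Read the run settings, because they affect what motion means. Loop movement can signal a disintegrating protein when ff19SB/OL3 is paired with polarizable O3P water, and long OPC runs can lose interface or RNA tertiary contacts. These runs used SPC/E with ff14SB/OL3, so neither cause is present and the analysis can proceed normally.
2. Discard the initial relaxation and align the frames on the protein core, so that overall tumbling does not count as loop movement.
3. Cluster the pooled frames by loop backbone RMSD, so that the states have the same definition in every replica.
4. Save the most central frame of each main cluster, since averaged coordinates can have unrealistic geometry.
5. Divide each cluster's frame count by the total for each replica, and report the mean and spread. The spread shows how well the populations are sampled.
6. Describe the two positions as predictions, because even a stable simulation needs experimental support.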